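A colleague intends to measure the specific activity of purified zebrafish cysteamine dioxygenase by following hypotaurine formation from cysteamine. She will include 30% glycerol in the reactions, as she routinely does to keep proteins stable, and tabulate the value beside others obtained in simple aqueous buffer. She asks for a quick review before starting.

The table assumes that glycerol is inert. With the mouse enzyme, 55% glycerol accelerates cysteamine oxidation roughly sevenfold at low substrate and 2.5-fold at saturation. The zebrafish protein may or may not share that response. She should measure initial hypotaurine formation in triplicate at 0%, 30% and 55%, counting glycerol from the stock and using enzyme-free blanks and standards at each level. If the rate rises beyond the scatter, the best level will serve when she wants maximum activity. For this table, she should enter the glycerol-free rate, which matches the other entries.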